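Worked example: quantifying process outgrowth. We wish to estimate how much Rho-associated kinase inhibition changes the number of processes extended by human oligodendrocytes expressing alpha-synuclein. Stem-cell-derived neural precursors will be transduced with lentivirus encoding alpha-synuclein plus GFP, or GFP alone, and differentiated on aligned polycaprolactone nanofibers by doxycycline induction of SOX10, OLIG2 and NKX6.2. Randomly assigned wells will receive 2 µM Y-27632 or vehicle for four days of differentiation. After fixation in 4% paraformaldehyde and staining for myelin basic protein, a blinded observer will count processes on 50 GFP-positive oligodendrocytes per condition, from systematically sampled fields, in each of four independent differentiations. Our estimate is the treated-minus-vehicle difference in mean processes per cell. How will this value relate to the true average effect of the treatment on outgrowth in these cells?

The value should be an approximately unbiased estimate of the true average effect on process number, falling above or below it through sampling variation.

Random assignment makes treated and vehicle wells comparable, systematic sampling prevents us from choosing attractive cells, and blinding keeps expectations out of the counts. Both groups share the same fibers, induction and fixation.

Because we count only cells present at the end, we might ask whether the drug kills poorly branched cells and so raises the mean without changing outgrowth. That would require substantial, selective death. However, Y-27632 is routinely used at 10 µM to help human stem cells and neural precursors survive, and our dose is one fifth of that. Four days at 2 µM is very unlikely to cause such a loss.

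We therefore calculate the treated-minus-vehicle difference in alpha-synuclein cells within each differentiation and average the four values. The 95% confidence interval is that mean plus or minus 3.18 standard errors, with differentiations as the replicates. The same calculation in GFP-only cells gives the effect without added alpha-synuclein.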